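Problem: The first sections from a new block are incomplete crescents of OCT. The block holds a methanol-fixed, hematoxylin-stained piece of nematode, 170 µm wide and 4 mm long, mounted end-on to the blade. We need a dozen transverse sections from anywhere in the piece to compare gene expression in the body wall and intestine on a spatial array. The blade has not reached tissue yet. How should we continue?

Remedy: Align the block face with the blade, trim until complete sheets of OCT come off, and collect when the stained ring appears.

Face alignment can fall short when a thin worm is cut lengthwise, because a piece frozen at a slight tilt leaves the cutting plane. That calls for re-embedding it on OCT already cut flat on the chuck. Your sections are transverse, however, so each crosses the whole width of the worm, and a degree or two barely changes the profile. Keep the block you have.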